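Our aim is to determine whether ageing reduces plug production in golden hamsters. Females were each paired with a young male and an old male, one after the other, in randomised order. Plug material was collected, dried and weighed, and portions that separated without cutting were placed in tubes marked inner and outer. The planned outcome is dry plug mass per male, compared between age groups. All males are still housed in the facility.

The natural first move is to credit the inner tube to the earlier male and the outer tube to the later one. We will not do so, because spontaneous separation does not establish ownership. Bank vole plugs can divide so that part of the later male's material stays at the cervix with his rival's. His plug is then underestimated, and the rival's remnant overestimated, by an amount that no weighing recovers. Support for this is slim, and only labelling would show how commonly hamster plugs mix.

The analysis will proceed as follows.

1. We will list the mass and position of every portion and the total per female.
2. Divided or otherwise suspect plugs will yield missing values for both males, and their number will be reported.
3. These females will stay in any retention analysis, with their status given as unconfirmed.
4. The age comparison will rest on fresh plugs, obtained by mating each male as a female's sole partner after a minimum of one week's rest.

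Seminal vesicle mass may substitute only if it predicts those plug masses in both age groups.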